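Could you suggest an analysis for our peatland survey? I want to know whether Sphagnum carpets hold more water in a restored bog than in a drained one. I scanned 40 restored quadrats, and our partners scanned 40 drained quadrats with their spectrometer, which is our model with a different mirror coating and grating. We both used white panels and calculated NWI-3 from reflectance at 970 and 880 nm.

Arrange a joint field day first. Differing optics can leave an offset that survives white referencing and passes for a restoration effect. Its size is poorly documented, so measure it.

Read identical quadrats, soaked through dry, with both spectrometers simultaneously, keeping height, footprint, panel and smoothing alike. Calculate yours minus theirs. If that stays constant across pair means, add its average to their survey. Otherwise, convert by Deming regression. Validate on separate quadrats, then accept a difference between bogs only if it exceeds sampling and calibration uncertainty together.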